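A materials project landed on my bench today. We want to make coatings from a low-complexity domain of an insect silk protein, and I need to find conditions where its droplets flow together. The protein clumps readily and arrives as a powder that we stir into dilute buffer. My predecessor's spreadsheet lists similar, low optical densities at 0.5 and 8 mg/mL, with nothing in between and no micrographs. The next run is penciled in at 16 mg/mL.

Those matching readings need not describe matching samples. The dilute one could hold a few ordinary droplets, while the concentrated one holds a mass of stalled specks too small to scatter much. With a sticky protein going straight from powder into buffer, I cannot infer that 8 mg/mL is near saturation. Doubling it would raise the equilibrium amount of dense phase but might take me further from coalescence. The unexplored middle is where I should look.

Here is my order of work.

1. I will make fresh material at 8 mg/mL, add one volume of identical buffer, and follow it for several minutes. Growing droplets or rising optical density would point to an overshoot, even if merging needs more dilution.
2. I will set up 0.5, 1, 2, 4 and 8 mg/mL, adding lower points until I find where droplets first appear. Bigger jumps could skip the entire useful range.
3. I will equalize pH after dissolution. Sixteen times the powder brings sixteen times any residual acid.
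4. I will film each after the same delay and select for large droplets that usually merge on contact. Peak cloudiness earns no preference, since it mixes size with number.
5. If the coating can tolerate RNA, I will test 20 ng/μL yeast RNA on a stalled portion. It can help an RNA-binding protein's domain, but may do nothing for silk.
6. I will track thioflavin T and collect the final movies before its signal rises. Specks that respond to dilution while fluorescence stays low should not be written off as aggregates.

I am borrowing a thinly supported idea from another protein, and pH drift might explain part of the effect. If my pH-matched droplets grow steadily and still merge at 8 mg/mL, I will try 16 after all. Changing the buffer, construct or powder preparation will call for another screen.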